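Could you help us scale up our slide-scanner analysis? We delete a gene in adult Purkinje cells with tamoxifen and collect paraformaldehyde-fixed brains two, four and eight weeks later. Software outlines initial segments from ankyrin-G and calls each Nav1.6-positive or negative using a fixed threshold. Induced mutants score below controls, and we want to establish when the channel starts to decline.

First confirm that it declines at all. Paraformaldehyde or a weak antibody can hide Nav1.6 unequally between groups, and software inherits that error. Fix a new cohort with glyoxal and choose an antibody that labels nearly every control segment. Have the scanner locate segments by their surrounding Kv1.2-positive pinceaux, checking that these persist after deletion, since ankyrin-G clutters the granule layer. Recalculate each animal's positive percentage before reporting any reduction, as the gap may close completely. The fixative's own effect is uncertain, so vary it alone if you need to know.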